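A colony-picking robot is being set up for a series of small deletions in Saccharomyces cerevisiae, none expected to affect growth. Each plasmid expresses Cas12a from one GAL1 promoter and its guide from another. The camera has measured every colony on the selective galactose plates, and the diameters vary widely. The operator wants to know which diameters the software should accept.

The setting follows from how a colony reaches its size. A cell with an intact plasmid makes Cas12a and repairs breaks, both of which slow it even when the deletion is harmless. However, the two GAL1 copies can recombine, probably removing editing machinery while keeping the marker. That cell survives selection, grows freely and is seldom edited. Ranking by greatest diameter therefore concentrates failures.

Set the robot to accept small, isolated colonies and reject large ones. Use sparse plates grown for four to five days at 30°C, and save each diameter. Screen by PCR with primers outside the donor arms, then sequence clean positives.

Estimate the edited fraction p from eight to twelve small picks. All n picks fail with probability (1 − p)^n, so a 95% chance of success requires n = ln(0.05)/ln(1 − p), rounded up.

The advantage varies by construct, so genotype several large colonies before fixing the setting. Finally, remove the plasmid from confirmed clones and check that they grow like the parent.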